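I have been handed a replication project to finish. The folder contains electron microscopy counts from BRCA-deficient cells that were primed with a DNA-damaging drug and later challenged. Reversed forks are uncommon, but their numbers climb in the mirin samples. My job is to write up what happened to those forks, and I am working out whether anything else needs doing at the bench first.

The priming dose catches my eye, because it can favor PRIMPOL repriming over reversal. Mirin suppresses detectable gaps and might steer those forks into reversing. That is unproven, but it means I could see rescue even if nothing was being degraded. I need matched DNA fibers to measure degradation independently. I also need reversal counts without mirin in BRCA-proficient cells, primed and unprimed, where reversed forks survive. Mirin-sensitive tract shortening would support degradation. Intact tracts, with priming lowering reversal in proficient cells, would suggest reversed forks rarely formed. For now, I can only write "mirin-sensitive."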